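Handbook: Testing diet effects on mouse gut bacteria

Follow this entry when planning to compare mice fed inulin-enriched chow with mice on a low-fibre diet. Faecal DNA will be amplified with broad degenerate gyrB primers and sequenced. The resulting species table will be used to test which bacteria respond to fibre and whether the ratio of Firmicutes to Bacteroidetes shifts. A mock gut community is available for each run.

1. Before filtering, assign reads to gyrB and parE references labelled by gene and species. Such primers amplify both genes in Firmicutes. Among food bacteria, dropping parE removes most reads from some species and none from Bacteroidetes. Similar losses here would distort both the ratio and the apparent fibre response.

2. Calculate parE / (gyrB + parE) per species. Gut Firmicutes might behave differently from food taxa, but you need not settle that beforehand, as this step measures it. If the fractions are all negligible, use gyrB alone.

3. Otherwise, add each species' two counts without halving, and divide by the sample's total for both genes. This keeps the reads of species detected mainly through parE.

4. Compare summed and gyrB-only profiles with the mock, species by species. Summing may or may not improve accuracy, and parE-rich taxa can remain underestimated. Base no abundance claims on taxa that stay severalfold off.

5. Run the diet tests on the summed table, switching to gyrB alone only if it reproduces the mock better.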